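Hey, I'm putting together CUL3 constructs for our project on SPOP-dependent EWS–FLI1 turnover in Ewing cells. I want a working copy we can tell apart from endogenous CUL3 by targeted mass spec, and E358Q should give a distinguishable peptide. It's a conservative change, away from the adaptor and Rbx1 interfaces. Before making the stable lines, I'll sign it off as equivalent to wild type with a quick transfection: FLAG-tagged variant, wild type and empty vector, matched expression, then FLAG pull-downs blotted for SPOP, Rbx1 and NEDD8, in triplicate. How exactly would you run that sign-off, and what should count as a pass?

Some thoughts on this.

E358Q is chemically mild and avoids the named interfaces, so SPOP and Rbx1 binding will probably survive. That also makes those blots weak tests, since they examine what is least likely to change. A cullin must position its substrate and cycle through regulation by CAND1 and the COP9 signalosome, and it can bind partners and carry NEDD8 while working poorly.

The comparison has a further weakness, because all three arms contain endogenous CUL3. SPOP oligomerizes, so a tagged variant can bring down normal CUL3 with its own Rbx1 and NEDD8. Endogenous protein can also sustain turnover, while overexpressed wild type can sequester partners and become a poor benchmark. The variant is more likely functional than not, but a partial defect could easily pass this test.

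The sign-off should therefore be run as a rescue. In Ewing cells, deplete CUL3 with an siRNA against its untranslated region, then transfect the three constructs, aiming for matched, near-endogenous expression in three independent experiments. Perform the planned pull-downs, scoring neddylation as the shifted share of the FLAG band. In parallel wells, follow EWS-FLI1 through a cycloheximide chase.

A pass requires that wild type clearly restores turnover relative to empty vector, and that the variant matches it within a preset margin, perhaps 25%, for decay rate, binding and neddylation. If wild type fails to rescue, or scatter exceeds that margin, the result is inconclusive.

The other precaution concerns the peptide. Glutamine is only 0.984 Da lighter than glutamate, so the variant's first heavy isotope peak overlaps the endogenous peptide, and deamidation recreates the wild-type sequence. Confirm with synthetic peptides that the pair separates chromatographically, with little conversion during preparation. Make the stable lines once both rescue and peptide discrimination pass, since matching pull-downs alone would establish only assembly.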